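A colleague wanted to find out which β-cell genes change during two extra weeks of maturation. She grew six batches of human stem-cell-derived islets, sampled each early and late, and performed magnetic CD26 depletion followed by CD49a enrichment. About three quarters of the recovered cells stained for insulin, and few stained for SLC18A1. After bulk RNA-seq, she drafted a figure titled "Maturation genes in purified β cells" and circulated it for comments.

The figure's title goes beyond the evidence, because most of the insulin-negative cells have no identity yet. SLC18A1 detects enterochromaffin cells but does not identify δ cells. Although δ cells are often expected to wash through, they can be captured alongside β cells and account for half or more of the insulin-negative remainder. If their abundance changes with culture age, their transcripts will look like β-cell maturation genes.

The essential revision is to repeat the stain with somatostatin as insulin's partner. Not every lab sees this carryover, so she should establish whether it occurs in her line.

She should use sparsely plated cells from every batch and time point, since crowding can make adjacent β and δ cells look like one polyhormonal cell. With DAPI marking all nuclei, she should count several hundred cells per sample and record whether each contains insulin alone, somatostatin alone, both or neither. The insulin-only count over the DAPI+ total estimates β purity, and the somatostatin-only count over that total estimates δ carryover. For a proportion p from n cells, she should attach a 95% counting margin of 1.96 × √(p(1−p)/n).

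Next, qPCR for INS, GCG and SST across the CD26+, CD49a+ and flow-through fractions will show where the populations went. SST concentrated in the CD49a+ fraction would point to co-purification. Persistent GCG or plentiful double-negative cells would justify a separate glucagon and SLC18A1 stain.

She should then compare early and late δ fractions, treating any changes in SST or HHEX with particular caution. If replication permits, the δ fraction belongs in the expression model as a covariate. Substantial carryover also means retitling the figure to describe β-enriched samples containing δ cells.

Finally, each headline gene needs its protein co-stained with insulin and with somatostatin. Negligible signal in δ cells would argue against them as the source.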